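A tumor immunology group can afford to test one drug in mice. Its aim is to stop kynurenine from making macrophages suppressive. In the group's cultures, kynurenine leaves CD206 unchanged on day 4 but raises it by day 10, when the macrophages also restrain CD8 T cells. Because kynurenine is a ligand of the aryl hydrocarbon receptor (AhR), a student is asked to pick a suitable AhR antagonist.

**What would a hasty choice get wrong?** It could target the wrong receptor. Over ten days, macrophages convert kynurenine into quinolinate, which probably raises CD206 through NMDA receptors, Foxo1 and PPARγ.

**Which experiment should come first?** Give vehicle, kynurenine or equimolar quinolinate, each with and without the kynurenine 3-monooxygenase inhibitor UPF648. Confirm by mass spectrometry that quinolinate production falls, and read CD206 on day 10.

**How does that guide the purchase?** If kynurenine fails under inhibition while quinolinate still works, target conversion. If kynurenine still works, investigate AhR or another metabolic branch.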